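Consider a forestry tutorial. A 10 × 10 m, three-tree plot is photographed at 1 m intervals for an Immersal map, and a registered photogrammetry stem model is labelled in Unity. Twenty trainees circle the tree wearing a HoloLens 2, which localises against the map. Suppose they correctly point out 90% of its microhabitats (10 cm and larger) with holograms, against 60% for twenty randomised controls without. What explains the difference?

Let's follow what has to happen for a label to help. The photographs give Immersal a map, the stem model is registered to it, and the headset uses that map to place each hologram on the real trunk. A trainee then only has to inspect a marked spot, while a control must search the whole stem and decide what counts as a microhabitat.

We might worry that the holograms drift as people circle the tree. To misdirect someone, the offset would need to approach the size of the feature, at least 10 cm, or the distance to a confusable neighbour. In a small, densely photographed plot, rigid trunks and textured bark provide good landmarks, and the headset can relocalise against the map. As a rough estimate, we would expect errors of a few centimetres, which still lead the eye to the right cavity or fungus. Larger errors would generally lower the headset score, so they would not explain its advantage.

We should also ask what the visor and labels do besides guiding. The tinted visor dims dark bark, sunlight washes out holograms, and a bright label can cover the feature it marks. These effects would have to hide fairly large structures to matter, and canopy shade helps the display. They might explain some of the missed 10%, but they too work against the headset group. Randomisation, meanwhile, makes prior skill an unlikely explanation for so large a gap.

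So we can attribute the 30 percentage point difference most plausibly to the holograms doing their job: they are registered well enough to direct attention to real microhabitats that unaided trainees overlook or fail to recognise. That is a gain in assisted identification, and any claim about lasting learning would need a later test on a new tree without the headset.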